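When can I trust a dark cell to be a negative one? I have been reading about fluorescent reporter viruses that fuse and kill cultured cells. The dying cells lose their glow, though some stay attached, so a fluorescence count files the most advanced infections under "uninfected".

Hearing research has a similar trap. In cultured mouse inner ear, heavy doses of cisplatin nearly erase the protein used to identify hair cells, probably by blocking its synthesis. The cells remain but are scored as lost. In both cases, harm removes the label, and its absence is given another meaning.

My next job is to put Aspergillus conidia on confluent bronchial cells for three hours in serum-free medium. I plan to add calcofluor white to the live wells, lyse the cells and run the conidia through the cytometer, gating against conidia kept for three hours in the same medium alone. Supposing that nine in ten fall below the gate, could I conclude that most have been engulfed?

I would be giving darkness a meaning too, when an organism under stress may go dark where it sits. My conidia correspond to the hair cells, and the epithelium to the drug. It suppresses their metabolism within three hours without engulfing them, and stalled germination probably leaves less wall material to stain. Unlike the fused cells, they need not be dying. My controls would escape all this and look perfect, while I reported massive uptake where there might be none.

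So I could not draw that conclusion, because external conidia in coculture can stain weakly. I will label all conidia beforehand, fix the cultures, and mark host membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes. Then I will take confocal stacks through the whole cells and examine 100–200 cell-associated conidia per well, accepting as internal only those enclosed in side views.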